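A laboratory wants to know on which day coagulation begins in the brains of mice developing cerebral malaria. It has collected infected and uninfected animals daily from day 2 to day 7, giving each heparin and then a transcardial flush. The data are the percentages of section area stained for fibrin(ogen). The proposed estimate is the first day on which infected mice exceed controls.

Consider how a section acquires its signal. On day t, vessels contain loose coagula, M(t), and firmly lodged deposits, L(t). If a fraction r of the loose material survives flushing, then approximately:

Signal(t) = background + L(t) + r × M(t).

With r near zero, subtracting controls removes background but cannot restore M. Since the earliest coagula are mobile and transient, the proposed estimate dates L, possibly days after onset. Recovering M requires observation without perfusion, from which the procedure follows.

1. Heparin suppresses coagulation, so omit it. Examine living infected and uninfected mice from the earliest days.
2. Clots and plasma need separate labels. Give 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours ahead, and label plasma with 2% Evans blue (4 mL/kg intraperitoneally).
3. Heat injures vessels, so thin the skull with pauses and irrigation.
4. Brief events escape snapshots, so supplement two-photon stacks at four to six sites with 15–45-minute recordings.
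5. Aggregates are brighter than flowing fibrinogen. Count moving and stationary ones separately, also noting dark, flowless segments that might hold unlabelled clots.
6. Perfuse and stain those brains. Coagula observed alive but missing afterwards indicate a stage that histology loses.
7. Compare each preparation with its own controls, using mice as replicates. Report first coagula and first perfusion-resistant deposits as two dates. If the first sample is positive, start sooner.

Imaging reaches only superficial cortex. For deeper tissue, pilot unperfused sections: decapitate under deep anaesthesia, promptly halve the brain and immerse it in cold 4% paraformaldehyde for about 24 hours before cryoprotection. Plasma now raises the background, so count discrete aggregates confirmed by fibrin-specific or platelet staining. Derive thresholds from unperfused, uninfected brains with matching fixation delays.

The assumption that r is small has not been tested directly. Clot turnover or too few animals could also leave early sections looking negative.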